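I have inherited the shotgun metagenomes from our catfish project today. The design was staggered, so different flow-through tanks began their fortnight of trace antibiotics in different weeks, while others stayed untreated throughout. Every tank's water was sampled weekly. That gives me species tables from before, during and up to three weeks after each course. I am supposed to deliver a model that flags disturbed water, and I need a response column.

The natural first move is to switch each tank to "disturbed" at dosing and leave it there. But that borrows the persistence of skin communities. Water can need two weeks to shift and look ordinary a week into washout, so I would be teaching false alarms.

Those timings are tentative. Within training tanks, I will compare each cohort with same-day controls, using equal-depth Bray–Curtis distances and PERMANOVA. Only divergence beyond control-to-control and baseline distances earns a positive label. I will omit unclear sets and record dosing history separately.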